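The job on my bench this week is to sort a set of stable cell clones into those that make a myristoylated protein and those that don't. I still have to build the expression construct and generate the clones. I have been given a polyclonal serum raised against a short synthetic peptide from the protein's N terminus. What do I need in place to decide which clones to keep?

Most people would blot with the serum and discard the blank clones. That could cost me good producers. Gly2-dependent acylation stops one such serum from recognizing intact Plasmodium calpain fragment fusions, so I will regard mine as vulnerable too.

I will build in a C-terminal tag and include a nonmyristoylatable G2A control beside wild type. After probing for the tag, I will strip and apply the serum, reading a clearly lower serum-to-tag ratio in wild type as undercounting. I will keep the clones with a full-length tag band.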